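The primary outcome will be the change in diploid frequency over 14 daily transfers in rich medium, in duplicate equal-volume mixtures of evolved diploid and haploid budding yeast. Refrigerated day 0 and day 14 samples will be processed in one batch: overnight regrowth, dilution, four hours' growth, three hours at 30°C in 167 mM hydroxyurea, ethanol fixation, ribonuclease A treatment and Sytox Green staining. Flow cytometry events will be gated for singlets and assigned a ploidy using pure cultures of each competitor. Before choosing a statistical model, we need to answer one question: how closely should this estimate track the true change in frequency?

Hydroxyurea holds cells in early S phase, placing haploids near 1C and diploids near 2C. Haploids that finished replication would be scored as diploid, but three hours at this dose arrests most growing cells, and the pure cultures will reveal any overlap. Because both time points are processed together, escape should be similar in each: 5% escape, for illustration, would shrink a 20-point change only to 19. Regrowth is likewise shared and is short relative to 14 transfers, and the day 0 measurement accounts for unequal starting numbers. The estimate should therefore track the true change closely, to within roughly a few percentage points, and can be modelled directly.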